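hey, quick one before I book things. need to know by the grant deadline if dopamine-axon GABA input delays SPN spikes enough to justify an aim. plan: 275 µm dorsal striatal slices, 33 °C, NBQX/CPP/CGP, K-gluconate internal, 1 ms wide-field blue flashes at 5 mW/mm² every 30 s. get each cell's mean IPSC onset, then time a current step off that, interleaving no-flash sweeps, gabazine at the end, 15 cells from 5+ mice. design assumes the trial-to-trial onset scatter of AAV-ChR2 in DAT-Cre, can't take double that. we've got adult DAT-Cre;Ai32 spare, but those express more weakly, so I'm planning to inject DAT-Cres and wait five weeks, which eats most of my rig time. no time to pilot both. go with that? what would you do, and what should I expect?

The five-week wait only pays if weaker expression means more trial-to-trial scatter, so let's trace that link. Less ChR2 brings an axon to threshold later, which can lengthen mean latency. But we time the step from each cell's own mean onset, so a constant delay drops out.

Scatter would grow if the flash left axons hovering near threshold. However, a wide-field flash at 5 mW/mm² should drive thin axons reasonably hard, and each SPN samples many release sites, which smooths individual timing differences. Ai32 also labels Cre-positive axons fairly uniformly, whereas viral coverage varies with the injection. Thirty seconds allows ChR2 to recover. Weaker expression could therefore shrink the IPSC without doubling its jitter, although noise makes small currents' onsets harder to measure.

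What else separates flash from no-flash sweeps? We release dopamine and glutamate too, but glutamate's fast actions are blocked, dopamine acts mostly too slowly for the first few milliseconds, and gabazine tests whether the delay needs GABA-A receptors. GABA co-release can run down, which interleaving does not remove, so late loss of the effect is convincing only if it was still present just before gabazine. That concern applies equally to virus.

As rough expectations, we should see onsets of 2 to 5 ms, within-cell scatter of a few tenths of a millisecond, and IPSCs of tens to a few hundred picoamps, depending on driving force. With low internal chloride, the input may depolarise at rest yet inhibit near threshold. Spike delays might be a few to tens of milliseconds, largest with near-threshold steps.

I would use the spare DAT-Cre;Ai32 adults now and skip the injections. As the one precaution, calculate onset scatter from the calibration sweeps in your first few cells and check it against the design's limit, which needs no separate pilot. I am moderately confident it will stay well below double, and less sure the delay will justify an aim.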